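How can a carefully matched control hide a result? Fly geneticists block a neuron's transmitter release with tetanus toxin light chain and compare its branches with those of neurons making a disabled version. That version can nudge branching as well, possibly because some activity survives, and so narrow the difference.

Cell biologists match their wells by giving fresh medium to all of them when adding a drug. In Chlamydia-infected cultures, this feeding itself lowers the histone methylation under study, perhaps by replenishing enzyme cofactors. Both controls are matched, and both can be pushed the way the treatment pushes.

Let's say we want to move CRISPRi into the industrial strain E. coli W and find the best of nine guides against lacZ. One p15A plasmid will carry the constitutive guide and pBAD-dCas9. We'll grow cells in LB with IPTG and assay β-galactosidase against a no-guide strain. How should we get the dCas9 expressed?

Giving everyone arabinose would be our version of feeding every well, and the no-guide culture could become as misleading as the disabled toxin. The usual 0.2% suppresses gusA, probably through catabolite repression, and lacZ is a classic catabolite-sensitive gene. So suspect a lowered ceiling, under which strong and weak guides look alike.

Our first choice should be no arabinose at all. In BL21(DE3), promoter leak from such a plasmid silences gusA about 100-fold. Leak varies between strains, so we must test it here. Measure the no-guide strain with and without IPTG, alongside a few guides with IPTG alone. Good guides should pull activity toward the uninduced level. If they do, screen that way. If none does, work upward from very little arabinose, rejecting any dose that lowers the control.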